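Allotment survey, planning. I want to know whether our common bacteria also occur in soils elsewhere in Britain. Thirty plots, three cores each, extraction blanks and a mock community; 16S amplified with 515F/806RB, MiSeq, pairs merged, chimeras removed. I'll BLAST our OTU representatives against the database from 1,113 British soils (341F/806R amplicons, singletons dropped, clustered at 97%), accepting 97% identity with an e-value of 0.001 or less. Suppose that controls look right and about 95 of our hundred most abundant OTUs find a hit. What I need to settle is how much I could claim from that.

A bacterium in an allotment core experiences a change in aeration, temperature and moisture as soon as it is lifted. During a long, warm wait it might multiply or die, and some extracted DNA will come from cells that were already dead. Its 16S sequence stays the same throughout, however. With ordinary prompt chilling or freezing, handling might reorder some abundances, but it is unlikely to replace the hundred commonest OTUs. Relic DNA means that detection does not establish activity, which the question does not require.

Once extracted, that gene is copied with different primers from those used for the reference. This would matter if the products covered different sequence, but the V4 fragment from 515F/806RB lies within the V3–V4 fragment from 341F/806R, so the two can be aligned directly. Primer preferences and the removal of singletons would mostly cost matches, and could explain some of the five misses.

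At the search step, the fragment could pass a lenient e-value threshold by matching only a short conserved stretch. To overturn the result, this would have to account for many of the 95 hits. That is unlikely, because abundant soil bacteria should have close, full-length counterparts in a collection of 1,113 soils, and these would outscore short matches. The alignment lengths in the BLAST output will confirm that the hits span nearly all of the roughly 250 bases.

The supportable claim is that about 95% of the hundred most abundant allotment OTUs have close relatives, at 97% or greater V4 identity, in soils elsewhere in Britain. At that resolution, the common bacteria are overwhelmingly shared. This does not establish identical species or strains, similar abundances, or that each is widespread, and it does not extend to rare OTUs. The five unmatched OTUs should be described as not found in the database, which is no evidence that they are unique to the allotments.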